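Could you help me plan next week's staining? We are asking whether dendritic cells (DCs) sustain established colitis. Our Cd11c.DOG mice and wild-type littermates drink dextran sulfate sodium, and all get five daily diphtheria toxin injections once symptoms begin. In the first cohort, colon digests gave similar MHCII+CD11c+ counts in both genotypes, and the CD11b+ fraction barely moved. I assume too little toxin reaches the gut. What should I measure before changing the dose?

Keep the dose for now and count the subsets. In inflamed lung, repeated CD11c-directed depletion can push CD64+ inflammatory DCs above control levels, completely concealing conventional DC loss in both of your gates. That evidence is narrow and does not establish the same behaviour in colon, so test it directly.

1. Stain for XCR1, CD11b, Mgl2, CD26 and CD64. Identify macrophages with several markers, and keep ambiguous CD64+ cells as a counted category, since they are hard to classify in gut.
2. Using colitic controls to place gates, separate XCR1+ cDC1s, CD26-high cDC2s with their Mgl2+ fraction, and CD26-low CD64+ inflammatory DCs.
3. Obtain cells per colon and compute 1 − (transgenic mean / wild-type mean) for each population.
4. Add up the count differences across non-overlapping populations, including unclassified cells, to account for the total.

If conventional DCs fall while inflammatory cells rise, the toxin is reaching the gut and changing DC composition. If cDC1s persist, along with plasmacytoid DCs stained in parallel, investigate the toxin and its delivery.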